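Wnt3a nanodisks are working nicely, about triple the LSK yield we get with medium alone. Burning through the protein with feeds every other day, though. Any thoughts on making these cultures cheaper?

First check how much of that gain needs Wnt3a. Empty apoA-I/phospholipid disks can raise both total and LSK numbers in cultures with serum and SCF, so part of your tripling may come from the carrier. Its share may vary with medium and dose, so run medium alone, empty disks and loaded disks, matching lipid, apoA-I and feeds. Loaded divided by empty is what the Wnt3a buys you. If empty disks give much of the benefit, you could cut back on your expensive ingredient.

The same plate can test the other savings, in triplicate:

- Try full, half, quarter and one-eighth doses, since you may be above saturation. Top up with empty disks so only the Wnt3a falls.
- Compare your current feeds with giving Wnt3a on day zero only and on days zero and four. Keep medium changes identical, with empty disks at the other feeds, so you're testing only the protein.
- Use 100 µL cultures in 96-well plates at your usual cell density, with PBS in the edge wells to limit evaporation.

Choose by cost per live LSK cell, and confirm the winner on a second sort, with a colony assay to check function. Low-binding tubes and small aliquots will also cut handling losses.

If you do need the full dose, ask for bulk pricing on one lot, or try replacing some Wnt3a with CHIR99021, titrated from about 0.3 to 3 µM. It's far cheaper, but GSK3 inhibition has broader effects, so it suits producing cells better than studying Wnt3a itself.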